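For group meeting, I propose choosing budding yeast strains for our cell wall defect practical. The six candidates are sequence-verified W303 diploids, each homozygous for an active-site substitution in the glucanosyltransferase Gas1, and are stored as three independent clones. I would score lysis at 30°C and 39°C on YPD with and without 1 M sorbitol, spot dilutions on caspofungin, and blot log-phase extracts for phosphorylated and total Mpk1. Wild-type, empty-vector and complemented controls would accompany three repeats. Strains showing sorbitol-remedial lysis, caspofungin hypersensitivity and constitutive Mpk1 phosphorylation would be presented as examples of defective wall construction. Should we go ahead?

Could these phenotypes lead us to call something a wall defect when it isn't? Sorbitol-remedial lysis and caspofungin sensitivity can also arise from faulty signalling or secretion, and Mpk1 responds to several stresses. That would matter if we had unknown mutants. Here, though, we have verified active-site substitutions in an enzyme that remodels wall glucan, so the link to construction is direct. A substitution might also impair folding or delivery of Gas1, but the result would still be a poorly built wall, which is all we intend to claim.

We should think about the background, because W303 usually carries a defective SSD1 allele and can be fragile at high temperature. There is a real chance that the wild type will struggle at 39°C. However, we will have it alongside the mutants, with 30°C and sorbitol comparisons, so we would see that directly. Heat also activates Mpk1, but constitutive phosphorylation will be judged against wild-type log-phase extracts, with total Mpk1 accounting for abundance.

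Might suppressors or unrelated mutations mislead us? Slow-growing wall mutants can pick them up, but three independent clones should reveal an odd one, and complementation ties the phenotype to GAS1. Plasmid loss on YPD would tend to weaken the rescue, so it is unlikely to give us false reassurance. We may also find that some alleles miss a criterion, perhaps because compensatory chitin softens the caspofungin response. Since we are choosing clear teaching examples from six candidates, passing over a real but mild defect costs us little.

We should go ahead as proposed. The controls already cover the plausible ways of being misled, and any strains that show all three phenotypes across the repeats can fairly be presented to the students as examples of defective wall construction.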